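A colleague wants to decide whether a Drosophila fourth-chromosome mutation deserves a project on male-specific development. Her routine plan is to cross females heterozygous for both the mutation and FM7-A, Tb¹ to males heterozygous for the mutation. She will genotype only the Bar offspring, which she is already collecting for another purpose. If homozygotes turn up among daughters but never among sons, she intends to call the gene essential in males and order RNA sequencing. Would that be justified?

It would not, because a harmless fourth-chromosome variant can give the same counts. Her balancer should be treated as an X;4 translocation. Bar follows the large piece, while essential X-tip genes and the rDNA travel on an unmarked fourth. A Bar son homozygous for her mutation has no copy of that fourth and dies for lack of the tip. His sisters can live because they also have a normal X. By examining only Bar flies, she would mistake a property of the balancer for a function of her gene, and build the sequencing project on that mistake.

She should repeat the viability cross with normal X chromosomes, using wild-type fourths from an unrelated stock. Replacing the fourths matters because the tip-bearing chromosome can remain after Bar is gone. She should then intercross heterozygotes and count homozygotes separately in each sex, expecting about a quarter if the mutation is harmless.

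She should hold the sequencing order, and place it only if homozygous males are still selectively missing in that clean background.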